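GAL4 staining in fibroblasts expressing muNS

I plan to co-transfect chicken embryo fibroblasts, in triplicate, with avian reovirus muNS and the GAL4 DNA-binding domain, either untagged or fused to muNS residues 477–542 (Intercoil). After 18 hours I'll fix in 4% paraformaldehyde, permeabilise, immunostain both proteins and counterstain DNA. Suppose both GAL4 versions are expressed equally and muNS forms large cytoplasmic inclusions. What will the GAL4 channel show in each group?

The GAL4 DNA-binding domain carries its own nuclear localisation signal and has no expected affinity for muNS, so the untagged protein should enter the nucleus. Intercoil is a muNS self-association region that draws fused proteins into muNS inclusions. Because the fusion is made in the cytoplasm, large inclusions offer many binding sites before import, and GAL4 dimerisation should, if anything, strengthen retention.

The tag might itself cause clumping or impair nuclear import, giving cytoplasmic staining without recruitment. To mislead, it would have to remove most GAL4 from the nucleus and produce bodies coinciding with the large inclusions. That is unlikely for a 66-residue segment that lacks the other regions needed to build inclusions and leaves the localisation signal intact. Expressing the fusion without muNS would confirm this. An anti-muNS antibody might also recognise the tag, but that would affect only the muNS channel.

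Untagged GAL4 should therefore appear predominantly nuclear, overlapping the DNA stain, with no enrichment in inclusions. GAL4–Intercoil should concentrate in the cytoplasmic inclusions, coinciding with muNS, with much weaker nuclear staining. Some nuclear signal may remain where the fusion is abundant relative to muNS, and cells that received no muNS should show mainly nuclear staining.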